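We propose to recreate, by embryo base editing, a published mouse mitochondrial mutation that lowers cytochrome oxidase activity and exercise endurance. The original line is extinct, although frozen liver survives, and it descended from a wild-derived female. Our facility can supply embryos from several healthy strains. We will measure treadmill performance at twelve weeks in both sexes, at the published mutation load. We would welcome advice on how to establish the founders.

The proposal reproduces one position from a genome that was originally tested whole. Whenever a mutation is rebuilt in new surroundings, its effect may turn out to have required another variant that travelled with it. If that companion does nothing by itself, no examination of healthy donors will reveal its absence.

Here the surroundings are the wild-derived female's mtDNA, which may differ from the facility's strains at many sites. A correct edit could therefore give mice that run normally, and the authors might wrongly dispute the published work. This is only a suspicion for their allele, but there is a firm precedent in Drosophila. The mitochondrial mutation CoI T300I is lethal at 29 °C with leucine at CoIII residue 109, and essentially harmless with the commoner proline.

I recommend choosing the embryo donors by mitochondrial haplotype. Sequence the entire mtDNA coding region from the frozen liver and from the actual colonies on offer. Use females of the original maternal lineage if relatives exist, and otherwise the closest match, recording the remaining differences. Transmit the edited genome through females, because backcrossing to males of the original strain cannot supply its mtDNA. Keep unedited animals of the same maternal line as controls, on the same nuclear background, and pilot enzyme activity and endurance before breeding the full cohort.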